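A hasty reader of a protease assay sees the peptide's mass spectrometry signal fall and concludes that it has been cut. It may only have gained oxygen, which moves intact peptide away from the one mass being monitored.

A skin scraping can likewise be called negative for scabies because it holds no whole mites, eggs or droppings, although severed legs and split eggshells lie among the debris. In each case the target is present in a form that the search does not cover.

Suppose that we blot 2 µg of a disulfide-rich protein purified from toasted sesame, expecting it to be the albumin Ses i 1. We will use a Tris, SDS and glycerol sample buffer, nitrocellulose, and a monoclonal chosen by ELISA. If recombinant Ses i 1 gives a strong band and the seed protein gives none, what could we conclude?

The recombinant is the familiar form, like the unmodified peptide or whole mite. The seed protein may fall outside what the antibody recognises, so calling it absent or misfolded would be premature.

In buffer without reductant, such as this one, monoclonal 1C4 can miss roasted-peanut Ara h 2 while detecting its recombinant counterpart. Reduction reveals the natural protein, for unknown reasons. Sesame may differ, and some antibodies require disulfides, so test both conditions whatever the ELISA shows.

1. Prepare each protein with and without 75 mM DTT, and heat at 95 °C for 10 minutes.
2. Load 2 µg per lane, keeping reduced lanes away from the others.
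3. Confirm the protein's presence with Coomassie and, if possible, a polyclonal blot.
4. Keep the condition in which the monoclonal detects the seed protein at its expected size.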